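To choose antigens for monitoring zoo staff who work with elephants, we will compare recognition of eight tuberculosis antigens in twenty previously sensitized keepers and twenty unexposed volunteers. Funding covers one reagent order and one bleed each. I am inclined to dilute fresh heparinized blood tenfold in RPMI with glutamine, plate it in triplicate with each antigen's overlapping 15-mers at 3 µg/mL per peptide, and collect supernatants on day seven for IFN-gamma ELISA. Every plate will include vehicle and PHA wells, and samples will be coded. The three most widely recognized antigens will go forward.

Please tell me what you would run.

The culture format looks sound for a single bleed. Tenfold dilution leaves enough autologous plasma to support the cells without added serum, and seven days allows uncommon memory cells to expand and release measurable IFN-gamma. That same plasma brings peptidases, so I should ask whether a stimulus added once will persist through a week of expansion. Early HLA loading might suffice, and first principles cannot decide it. The missing fact is an empirical one: in week-long whole blood, short peptides can yield little or no IFN-gamma even when the whole protein gives a strong response. Breakdown is a likely but unproven explanation. Findings are limited and differ between laboratories, so verify this yourself. Healthy PHA wells would give no warning, and you could discard good antigens with no second bleed to rescue them.

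I would therefore order all eight as recombinant proteins and use them at 5 µg/mL in your diluted blood, specifying endotoxin below about 0.1 EU/mL in the well. Alongside them, run one established antigen in both formats, harvested overnight and on day seven, to see whether its peptide response disappears in the longer culture. Choose the top three from the protein results alone, comparing keepers with unexposed volunteers.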